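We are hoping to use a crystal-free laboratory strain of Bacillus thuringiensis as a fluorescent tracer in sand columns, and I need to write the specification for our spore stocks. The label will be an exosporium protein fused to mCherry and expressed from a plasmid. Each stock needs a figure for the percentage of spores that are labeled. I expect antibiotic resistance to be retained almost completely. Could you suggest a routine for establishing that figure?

The usual routine would quote the resistant percentage as the labeled percentage, but resistance shows only that a viable spore carries the marker. Labeling depends on the mother cell. In Bacillus anthracis Sterne sporulated on agar, plasmid-borne CotY and ExsY fusions leave some spores dark even when nearly all are resistant. In bench experience the share is often substantial, and the cause is unknown. Your species may behave differently, so check it before relying on the plasmid.

1. Prepare tagged and untagged spores under the conditions you will use for tracer stocks, and image them with identical settings.

2. Select a few hundred tagged-strain spores in brightfield, then score their fluorescence against the untagged control. This order matters because it keeps dark spores in the denominator.

3. Calculate the labeled fraction p among n spores and its standard error, sqrt(p(1 − p)/n). Repeat with independent preparations.

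4. Plate each of those same batches without antibiotic, then patch colonies onto selective plates to find the drug-sensitive fraction.

5. Compare that fraction with the dark fraction, 1 − p. Nearly complete labeling means you can keep the plasmid. Matching dark and sensitive fractions mean you should improve plasmid maintenance. Dark spores that clearly outnumber sensitive ones mean you should switch to integration.

6. To integrate, place one copy at a neutral chromosomal site, such as the amylase locus, keeping the native promoter and ribosome binding site. Expect dimmer spores, adjust the exposure, and count again. ExsY-mCherry at amyS labels roughly nine in ten Sterne spores or more, but your specification needs your own strain's figure.

Since you have yet to build the strain and your work depends on proportions, I would start with the integrated version. Release each stock with its directly counted labeled fraction and standard error.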